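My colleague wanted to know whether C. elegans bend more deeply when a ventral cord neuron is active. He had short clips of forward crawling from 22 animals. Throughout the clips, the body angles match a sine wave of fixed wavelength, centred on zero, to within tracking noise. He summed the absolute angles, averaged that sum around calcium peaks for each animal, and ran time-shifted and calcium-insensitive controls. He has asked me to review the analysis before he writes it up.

Worm posture ordinarily combines a regular wave with turning, and the strengths of the two tend to vary inversely. When a recording contains both, summed absolute angles can stay level through a real change in gait. One then has to reconstruct the wave from the first two principal components of posture and measure the remainder separately.

In these clips, however, a zero-centred sine wave already accounts for every posture down to the noise. There is no turning component to gain what the wave loses. Splitting the postures would return the same wave and a remainder of tracking error, so his sum is a suitable measure of wave depth.

The analysis should stand. Taking absolute values prevents dorsal and ventral bends from cancelling, using animals as replicates avoids overcounting peaks, and his controls address chance alignment and movement artifacts. He should report the change with its confidence interval, and read a flat average as no detectable change in depth during these runs. Any association would leave open whether the neuron drives the bend or senses it.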